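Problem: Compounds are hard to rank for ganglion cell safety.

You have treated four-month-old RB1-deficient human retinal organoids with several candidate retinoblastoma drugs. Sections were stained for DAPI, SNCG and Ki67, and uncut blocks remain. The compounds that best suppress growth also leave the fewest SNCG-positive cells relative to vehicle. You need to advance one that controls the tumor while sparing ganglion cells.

Likely cause: Tumor-like cone precursors also stain for SNCG. Killing them lowers the SNCG count, so an effective drug can look neurotoxic. Adding GAP43 may not help, because these cells can transcribe it too.

Remedy: Postpone the ranking until you can read cone identity in each counted cell.

1. Stain new sections for DAPI, SNCG, Ki67 and a cone marker together. RXRγ labels some normal ganglion cells, so test it on RB1-intact controls. If it removes neurons, try CRX or OTX2 and verify tumor labeling.
2. Use z-stacks to match SNCG cytoplasm to its own nucleus. Accept only cone-negative cells as candidate neurons, list double-positive cells separately, and score Ki67 in both groups.
3. In each treatment, divide double-positive cells by all SNCG-positive cells to measure contamination.
4. Rank safety by candidates per organoid relative to vehicle. Percentages can rise merely because the tumor shrinks.

If candidates still decline, toxicity remains a concern. The exclusion is not formally validated, so recheck your leading compound with RBPMS, measuring its contamination as well.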